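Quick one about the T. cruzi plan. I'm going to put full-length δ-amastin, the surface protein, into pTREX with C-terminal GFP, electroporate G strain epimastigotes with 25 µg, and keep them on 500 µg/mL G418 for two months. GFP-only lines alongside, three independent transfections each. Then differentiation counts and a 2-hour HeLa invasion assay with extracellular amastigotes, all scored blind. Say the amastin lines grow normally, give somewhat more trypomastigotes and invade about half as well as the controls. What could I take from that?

My first thought is whether two months of selection could produce this on its own. Long culture and G418 can change infectivity, but the GFP-only lines get the same treatment. Drift would have to push three independent amastin lines in the same direction relative to three controls, which seems unlikely.

Then I wonder about the fusion. Soluble GFP doesn't control for loading the secretory pathway with a tagged membrane protein, which could be misrouted or disturb other surface molecules. Normal growth and preserved differentiation argue against sickness severe enough to halve invasion, though they don't exclude a subtler surface effect. I'd use the GFP to confirm that the fusion reaches the amastigote surface.

Could the differentiation difference contaminate the invasion result? G strain extracellular amastigotes invade HeLa cells well, so leftover trypomastigotes would dilute the effective inoculum. But they would need to make up something like half of it to explain a twofold drop, and I'd see that when counting the parasites. Two hours is also too short for intracellular replication to affect the counts.

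So I'd take the result largely at face value: overexpressing δ-amastin-GFP in G strain roughly halves early HeLa invasion by extracellular amastigotes and modestly increases trypomastigote yield, without an evident growth cost. Those findings are compatible, since entry and differentiation are separate steps. They support a role for amastin abundance in both, while showing that the native protein normally does this would take a loss-of-function experiment.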